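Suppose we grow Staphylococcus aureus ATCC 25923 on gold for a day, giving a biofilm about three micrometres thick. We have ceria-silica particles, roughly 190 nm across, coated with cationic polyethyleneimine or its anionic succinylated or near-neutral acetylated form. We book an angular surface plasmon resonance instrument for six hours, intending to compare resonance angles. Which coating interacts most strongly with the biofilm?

Make the reflectivity at the bottom of the dip your early measurement, and extend that booking to 24–48 hours. The angle falls for about eight hours with all three coatings, so your afternoon would end with three descending curves and no winner. Minimum reflectivity separates them during that descent. It climbs with the cationic particles, eventually by roughly 0.3, and stays flat with the others. The likely reason is that cationic particles reach the base and scatter or absorb light there.

Let the growth signals plateau, inject, and keep recording full scans. Fit each dip without rescaling its depth. From both the angle and the minimum reflectivity, subtract the value at injection, and then subtract the corresponding change in a particle-free channel, since growth moves both.

Remember that you sense only the lowest 300–400 nm. A flat trace leaves room for particles higher up, and claiming early arrival at the base takes calibrated imaging.

So pick the coating with a sustained reflectivity rise as your strong interactor, and keep running to see its angle finish about 2° above baseline.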